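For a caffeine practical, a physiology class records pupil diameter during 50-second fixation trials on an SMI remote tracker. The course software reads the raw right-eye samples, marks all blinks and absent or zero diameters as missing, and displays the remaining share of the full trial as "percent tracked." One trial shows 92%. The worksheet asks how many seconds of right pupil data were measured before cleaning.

**People usually multiply percent tracked by duration, which can overstate recording time. When does that happen?**

It happens when blink-labeled time counts as tracked, as in BeGaze's ratio. SMI's blinks apparently have no length limit, so long dropouts can pass among them.

**Does that apply to this class?**

It does not. The course software treats every blink as missing and assesses the eye being analyzed. A dropout lowers the percentage whatever its label.

**What belongs on the worksheet?**

The ordinary calculation holds, giving 0.92 × 50 = 46 seconds of measured pupil data.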